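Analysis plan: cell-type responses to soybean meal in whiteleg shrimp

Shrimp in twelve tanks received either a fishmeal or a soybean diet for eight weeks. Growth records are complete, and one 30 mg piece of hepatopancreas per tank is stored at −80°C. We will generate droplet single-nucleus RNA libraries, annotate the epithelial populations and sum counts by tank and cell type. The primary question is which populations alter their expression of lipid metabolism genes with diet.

These contrasts require intact nuclei, so extraction will omit the customary Tween-20. Thawing in buffer already frees this tissue's nuclei, and detergent can then ruin them. Each piece will thaw in 1 mL of ice-cold 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. We will mince for one minute, pipette for another, and immediately strain at 40 µm and then 20 µm before washing. Because support for this approach is qualitative, we will first confirm smooth nuclear outlines in stained material from spare tissue.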